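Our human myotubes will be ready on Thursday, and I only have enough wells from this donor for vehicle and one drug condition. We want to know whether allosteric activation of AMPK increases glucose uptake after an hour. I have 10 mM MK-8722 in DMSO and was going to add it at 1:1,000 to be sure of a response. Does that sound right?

Use 1 µM instead. Dilute the stock tenfold in DMSO, then 1:1,000 into medium, and give controls 0.1% DMSO. Your planned 10 µM can suppress respiration and stimulate AMPK through AMP, so some uptake could reflect energy stress.

Save lysate for blotting. You want strong phospho-ACC and phospho-raptor with AMPK phospho-Thr172 barely changed. Higher Thr172 warns of stress without proving it. The window may differ in your cultures, so when cells allow, test 0.1 to 10 µM and adopt the lowest dose showing the desired pattern.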